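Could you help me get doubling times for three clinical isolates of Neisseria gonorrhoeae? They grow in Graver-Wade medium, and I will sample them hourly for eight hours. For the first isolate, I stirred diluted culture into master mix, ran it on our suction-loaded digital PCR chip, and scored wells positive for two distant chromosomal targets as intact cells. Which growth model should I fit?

A double-positive well arises when a cell reaches it whole. Gonococci can burst in master mix and scatter their DNA, and losses that vary with culture age would distort your slope. Hurrying only shortens that exposure, so repeat the first isolate with a different loading order. Partly fill the wells with cells in medium, add concentrated PCR mix, then seal with oil. Later lysis leaves both targets together. The gain over rapid premixing is unmeasured, so compare both orders. Then fit ln(coincidence-corrected cell concentration) against time during exponential growth. Doubling time is ln(2)/slope.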